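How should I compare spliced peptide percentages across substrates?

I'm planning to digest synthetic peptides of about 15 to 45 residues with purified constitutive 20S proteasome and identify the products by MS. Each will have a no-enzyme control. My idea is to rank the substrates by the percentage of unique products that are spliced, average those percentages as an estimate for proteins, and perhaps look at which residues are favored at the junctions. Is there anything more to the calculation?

Your average would come out too high for proteins, and your ranking could mistake an effect of length for one of sequence. Around half of the unique products that include an original substrate end get called spliced, whereas only about one in eight internal products do. Expect pooled shares of nearly half at 15–20 residues and about a fifth at 25–45, although sequence may contribute. Whole proteins give around a tenth to an eighth.

Here is what to do.

1. Remove the products that turn up in your no-enzyme controls.

2. Run each undigested substrate and search for synthesis errors, especially deletions. Throw out products with the same junctions. The proteasome chops faulty chains into peptides that look spliced, and your control misses them because nothing in it does the chopping. Take particular care with hydrophobic substrates.

3. Confirm important products with an independently synthesized batch. The false ones become undetectable when the impurity behind them is absent.

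4. Use the same minimum length for every product from every substrate, spliced or not. Eight residues is reasonable.

5. Label a product terminal if it includes the first or last residue of its substrate. For spliced products, check both partners. Label all others internal.

6. For each substrate, calculate spliced terminal / all terminal and spliced internal / all internal. This split is the main change to your plan. Both ratios count distinct sequences, so don't describe them as yields.

For junction preferences, one way to keep the artificial ends from influencing the result is to use internal products alone. Across your length range, budget for losing about 70% of spliced identifications. Even in that subset, distances between splice partners won't carry over to proteins.

Replace the single ranking and average with a table giving both ratios for each substrate, and compare terminal with terminal and internal with internal.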